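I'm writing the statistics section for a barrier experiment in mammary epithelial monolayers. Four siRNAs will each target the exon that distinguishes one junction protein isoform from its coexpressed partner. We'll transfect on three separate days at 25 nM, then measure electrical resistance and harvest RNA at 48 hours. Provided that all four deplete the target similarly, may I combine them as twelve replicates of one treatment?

Combining treatments assumes that agreement on the intended change means agreement on everything relevant. That is doubtful when the thing removed has close relatives. Different ways of suppressing one gene product can leave the others in different states, for reasons that may include compensation but aren't yet known.

Imagine that two of your duplexes raise the partner isoform and two lower it. If resistance depends on the partner, averaging could cancel real effects or produce a mean that you wrongly attribute to the target. Either way, repeatable differences would be filed as error.

Such divergence is a realistic prospect. An siRNA specific to one isoform often moves the other up or down, consistently for that siRNA and usually by less than the target. Equal knockdown can thus give four different isoform ratios.

Write the design as four treatments with three independent replicates each, blocked by day. For every sample, measure both isoforms and a shared region by qPCR, and calculate the target level T and partner level S as 2^(−ΔΔCt) against the non-targeting control. Include a further control transfection each day, so that you can recognise shifts that repeatedly exceed noise. Plot resistance against T, S and T/S, keeping each siRNA identifiable. Attribution to the target is best supported if the effect survives movement of the partner in either direction and differs from that of knocking down the partner itself.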